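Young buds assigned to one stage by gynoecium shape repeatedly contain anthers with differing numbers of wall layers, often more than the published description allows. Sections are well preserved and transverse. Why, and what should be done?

Most likely gynoecium shape is too loose a marker of anther stage. Wall layers arise through rapid divisions, while one carpel shape can persist across several stages, so some anthers are older than the published scheme predicts. In tobacco, for example, carpels are unfused both before and after the inner tapetum appears.

- Recalibrate by sectioning a bud size series, recording gynoecium shape, pistil and anther lengths, wall layers and germ cell stage separately for each bud. Keep the mismatched buds, since they reveal unreliable markers. Then collect by anther or pistil length, confirming with one anther per bud.
- Count at mid-anther on the outer face of each locule, since the ends and connective side can show extra layers. Score the inner tapetum separately, as it can precede the outer.
- Compare anthers within buds, and stage each separately if they differ.

If counts rise with length and level off at the published final number, staging explains it. If extra layers persist into meiosis, suspect a real genotype or species difference and compare with a reference line grown alongside.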